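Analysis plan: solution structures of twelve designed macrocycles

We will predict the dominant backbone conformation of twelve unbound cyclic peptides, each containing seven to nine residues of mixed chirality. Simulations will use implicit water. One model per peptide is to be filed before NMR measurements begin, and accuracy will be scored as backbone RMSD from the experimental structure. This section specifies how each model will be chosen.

Because one protocol's repeats agree better than different protocols do, sometimes on a non-native structure, their agreement will not count as convergence. Amber96 and Amber14SB will each drive replica exchange (eight replicas, 300–455.5 K, 1 μs each) and simulated tempering (eight temperatures, 300–500 K, 10 μs). Solvent will be OBC, except GBN2 for Amber14SB tempering. After discarding the first 10%, we will pool equal numbers of 300 K frames, align them, and apply HDBSCAN to backbone principal components covering 80% of the variance. We will file the largest cluster's centroid, which is near-native for most such peptides.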